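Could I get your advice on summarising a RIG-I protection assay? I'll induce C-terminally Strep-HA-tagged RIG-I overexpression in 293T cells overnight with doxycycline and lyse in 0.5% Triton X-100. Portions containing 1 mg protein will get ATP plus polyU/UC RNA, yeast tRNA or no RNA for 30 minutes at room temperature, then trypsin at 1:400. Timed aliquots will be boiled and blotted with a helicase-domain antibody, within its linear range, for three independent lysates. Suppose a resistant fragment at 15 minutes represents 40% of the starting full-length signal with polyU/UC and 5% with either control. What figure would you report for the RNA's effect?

Both values are fractions of the starting full-length signal, measured in the linear range, so they can be compared directly. Forty divided by five is eight, and the absolute gain is 35 percentage points. Yeast tRNA matches the no-RNA sample, so simply adding RNA doesn't protect the protein or inhibit the trypsin.

I do wonder whether tagged, overexpressed RIG-I might be cut differently from the cell's own protein. But for that to create this difference, the tag or the abundance would have to produce protection only when polyU/UC is present. Every portion contains the same construct from the same lysate, and your antibody sees the helicase domain, so clipping off the tag won't remove the signal. A misfolded subpopulation would most likely be digested in all three conditions, lowering the protected fraction. Selective protection is also just what we'd expect from RIG-I closing around a ligand. So that doesn't alter the figure.

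I'd calculate the ratio within each lysate and show all three with their geometric mean and spread. I'd keep the percentages beside it, since small changes in a 5% denominator move the ratio noticeably.

Report that polyU/UC increased the trypsin-resistant RIG-I fragment about eightfold at 15 minutes, to 40% of starting signal compared with 5% for either tRNA or no RNA.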